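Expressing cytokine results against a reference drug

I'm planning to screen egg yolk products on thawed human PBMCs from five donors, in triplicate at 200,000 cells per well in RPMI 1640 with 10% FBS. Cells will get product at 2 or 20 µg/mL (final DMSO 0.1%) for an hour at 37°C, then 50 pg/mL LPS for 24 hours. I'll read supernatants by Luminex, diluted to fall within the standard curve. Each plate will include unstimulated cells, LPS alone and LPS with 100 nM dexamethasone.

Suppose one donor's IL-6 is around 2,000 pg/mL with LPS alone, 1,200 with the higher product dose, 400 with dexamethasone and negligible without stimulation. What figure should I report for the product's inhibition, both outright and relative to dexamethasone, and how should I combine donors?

I first ask what separates product wells from LPS-only wells besides the product. DMSO might, and any cell loss it caused would look like inhibition. But explaining this drop would take losing roughly 40% of the responding cells, which is implausible at 0.1%. Matching DMSO in the LPS and dexamethasone wells will cancel any smaller effect on signalling.

I also wonder whether the effective LPS dose is equal, since yolk lipids can bind LPS and that wouldn't cancel against dexamethasone. The 10% serum already supplies lipoproteins to every well, so I wouldn't assume the added material dominates. Binding would change the mechanism rather than the measured inhibition, though I'd try a non-LPS stimulus before claiming a direct action on cells.

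With negligible background, I'd report (2,000 − 1,200)/2,000, or 40% inhibition of LPS-induced IL-6 at 20 µg/mL. Dexamethasone gives 80%, so the product achieves 50% of the effect of 100 nM dexamethasone, which is not a potency ratio. I'd average the triplicates, calculate both percentages against each donor's own same-plate controls, and show all five values with their mean and confidence interval. I'd keep outright inhibition primary, because a weak dexamethasone response inflates that donor's relative figure.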